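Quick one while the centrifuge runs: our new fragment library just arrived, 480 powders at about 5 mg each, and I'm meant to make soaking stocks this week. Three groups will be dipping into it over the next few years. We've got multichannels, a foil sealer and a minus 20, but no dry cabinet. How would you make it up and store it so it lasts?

I'd make 100 mM stocks in fresh anhydrous DMSO and split them immediately, since water uptake from repeated opening is your main enemy. That's 250 µL for 5 mg at 200 Da. If your soaks need 500 mM, start there and dilute whatever won't dissolve.

- Spin the vials, add DMSO according to the supplier's actual weights, sonicate stubborn ones and record any cloudiness.
- Dispense into polypropylene plates one at a time, making two archive sets and several 5 to 10 µL working sets per group.
- Foil seal and store at minus 20 in airtight bags with indicating desiccant.
- Warm plates fully in the bag, spin and check for precipitate before opening. Retire working copies after about ten thaws.

Keep one shared plate map, and check hits by LC-MS before following them up.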